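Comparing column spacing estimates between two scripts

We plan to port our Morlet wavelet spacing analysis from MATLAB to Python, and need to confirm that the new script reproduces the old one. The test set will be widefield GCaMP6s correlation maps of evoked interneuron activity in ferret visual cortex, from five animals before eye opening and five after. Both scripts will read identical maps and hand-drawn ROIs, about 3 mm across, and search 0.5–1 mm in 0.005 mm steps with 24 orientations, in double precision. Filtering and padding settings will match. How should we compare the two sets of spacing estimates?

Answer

The right comparison depends on how much disagreement two correct implementations could produce. With identical maps, ROIs and settings, biological variability contributes none. MATLAB and Python may order their arithmetic differently, but double precision carries about sixteen digits, and these convolutions should lose only a few. One 0.005 mm step is about 0.6% of a typical spacing, vastly larger than that rounding. Both scripts should therefore choose the same one of your 101 candidates, barring an almost perfect tie.

The search limits could matter if most estimates were pinned at an endpoint, because two different scripts might then agree trivially. However, modular activity in ferret visual cortex repeats at roughly 0.7 to 0.9 mm, and interneuron activity is organised on a similar scale around eye opening. Some local values may reach 1 mm, but ten animals should supply plenty of interior values to exercise the code.

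A 3 mm ROI holds only about four cycles, so the wavelets will often overlap its edges. That can bias the absolute spacing, but with matched padding the bias is the same in both programs, and reproducing it is part of a faithful port. Similarly, noisier maps before eye opening may broaden the peak across scales, yet both programs see exactly the same noise. Five animals per age would limit a developmental claim, but it does not limit a check of deterministic calculations.

So go ahead with this set and subtract the estimates pair by pair, at each pixel if the scripts return local spacing, and for each ROI mean. Report the largest absolute difference and the fraction that match. Require the same grid step for discrete estimates, and agreement to about a millionth of a millimetre for averages, treating anything larger as an implementation difference to trace. A correlation or significance test would be much too forgiving here. If those differences pass, I would be very confident that the port reproduces your original on this kind of data.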